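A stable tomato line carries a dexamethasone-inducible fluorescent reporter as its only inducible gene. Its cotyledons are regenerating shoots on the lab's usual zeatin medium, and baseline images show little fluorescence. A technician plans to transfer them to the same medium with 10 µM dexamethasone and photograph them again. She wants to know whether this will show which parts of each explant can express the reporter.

Fluorescence requires both responsive tissue and exposure to inducer, so mapping responsiveness calls for broad exposure.

Such exposure becomes a problem in tomato when dexamethasone activates PLT1 and WOX5: masses of embryo-like structures arrest while globular, and a loaded alginate bead is used to obtain fewer that mature. Here, dexamethasone activates only a reporter, while zeatin drives regeneration. A bead would merely leave tissue untested.

She should therefore add dexamethasone throughout the medium as planned and compare with solvent-only explants at identical camera settings.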